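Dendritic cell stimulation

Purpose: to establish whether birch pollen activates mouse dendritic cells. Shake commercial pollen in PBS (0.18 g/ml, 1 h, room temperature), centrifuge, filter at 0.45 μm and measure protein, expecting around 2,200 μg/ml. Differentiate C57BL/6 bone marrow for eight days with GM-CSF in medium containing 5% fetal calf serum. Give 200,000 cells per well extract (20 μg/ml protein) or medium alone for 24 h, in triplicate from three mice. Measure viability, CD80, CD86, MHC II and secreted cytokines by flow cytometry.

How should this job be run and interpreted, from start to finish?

Your extract will contain whatever washes off the pollen, including products of its resident bacteria. A 0.45 μm filter passes endotoxin, and these dendritic cells can respond to roughly 0.1 to 1 ng/ml with the very markers and cytokines you are measuring. Your 110-fold dilution leaves the equivalent of about 1.6 mg pollen per ml, so less than 1 ng of endotoxin per mg could suffice. That is plausible for commercial pollen, although lots vary, and a medium control cannot reveal it.

Prepare the extract with endotoxin-free materials and measure endotoxin with a spike-recovery control. Recombinant factor C is preferable because pollen glucans can trigger conventional Limulus assays. Harvest the day-eight cells gently, then compare medium, extract and ultrapure LPS matched to the extract's endotoxin activity, each with and without polymyxin B. Include LPS-spiked extract to confirm that neutralization works in that mixture, and TLR4-deficient cells if available. At 24 hours, save supernatants for cytokines and measure CD80, CD86 and MHC II on live CD11c-positive cells.

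You will probably see some activation, but the original comparison would show only that this preparation activates the cells. If matched LPS reproduces the response and polymyxin B removes it, endotoxin is the likely cause. If endotoxin is too low to account for it, or activity survives verified neutralization and persists without TLR4, you have evidence for other pollen-associated stimuli. Attribution to the pollen itself has to wait for those tests.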